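"Stop aiming" trials are meant to isolate unconscious learning while people adapt their reaches to a rotated cursor. Participants probably keep a little deliberate strategy despite the instruction. When that strategy is large, even a small fraction can masquerade as improved unconscious learning.

Whenever a large contributor is incompletely silenced, its remainder gets credited to whatever we meant to isolate.

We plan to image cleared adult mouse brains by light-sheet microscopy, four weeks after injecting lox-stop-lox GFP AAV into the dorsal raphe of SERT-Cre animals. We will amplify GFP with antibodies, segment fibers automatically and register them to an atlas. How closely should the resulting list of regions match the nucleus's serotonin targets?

This plan also isolates one contributor by telling a larger one to keep quiet.

- The instruction corresponds to the stop cassette.
- The large strategy corresponds to non-serotonergic neurons, a roughly two-to-one majority.
- Lingering aim corresponds to GFP made without Cre.
- False learning corresponds to false innervation.

Expect the major targets to be right, but the projection to be overstated, with sparse entries most in doubt. In sections, about 1–10% of labeled ascending axons can be non-serotonergic. Light-sheet imaging may detect a different share, which needs measuring.

Because Cre-dependent reporters leak, GFP cannot establish an axon's identity, even when most labeled somata are serotonergic. Set aside injected brains for sectioning, and stain every candidate region for GFP, SERT and serotonin. At 63×, require either marker to accompany the GFP fiber across successive confocal planes, since axons can cross by chance. Divide colabeled length by total GFP length for each region and animal, and keep only confirmed fields in the atlas.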